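Anyone screening drugs in cells with a weakened DNA-methylating enzyme might assume that a reactivated gene has lost its methylation. With scarce, truncated DNMT1, however, drugs acting on DNA's packaging proteins can switch the gene on while methylation stays put. The damaged enzyme is probably also poor at gathering other repressors.

Similarly, replacing a catalytic residue in a membrane protease stops cleavage, but can also loosen its protective grip on another protein. When that protein's level falls, lost cleavage is wrongly blamed. In both examples, one component serves two purposes, and an experiment that damages both is read as testing one.

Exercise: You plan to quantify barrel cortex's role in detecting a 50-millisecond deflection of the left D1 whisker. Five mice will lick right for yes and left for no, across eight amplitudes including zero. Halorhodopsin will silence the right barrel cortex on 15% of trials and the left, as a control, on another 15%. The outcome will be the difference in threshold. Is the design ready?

Solution: Ask what else the disabled component does. Supplying whisker evidence is the cortex's advertised job, like methylation or cleavage. Its second job is probably to counterweight the other hemisphere in downstream decision circuits. Contralateral silencing can make "no" more likely, and ipsilateral silencing can make "yes" more likely. The control is therefore not safely neutral, and the threshold difference may greatly overstate sensory dependence. This is not seen consistently across labs, so the design must test for it.

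A protease's functions can be separated with a different mutation, whereas here you try to cancel the side effect. Keep both unilateral conditions and add simultaneous bilateral silencing, matching light per site. For each condition and for laser-off, fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))). Check whether the bias term, b0, and false alarms shift oppositely on the two sides and return to laser-off values bilaterally. If they do, estimate the sensory contribution from the bilateral reduction in b1.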